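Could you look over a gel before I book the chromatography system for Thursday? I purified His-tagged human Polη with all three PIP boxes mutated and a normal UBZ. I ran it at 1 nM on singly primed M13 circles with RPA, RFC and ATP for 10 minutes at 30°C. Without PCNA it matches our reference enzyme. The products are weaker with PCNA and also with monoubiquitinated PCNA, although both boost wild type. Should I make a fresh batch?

Lanes like these arise when RFC loads a clamp that the polymerase cannot use, apparently obstructing the primer end. Ubiquitin brings no rescue because the UBZ needs at least one PIP box to stimulate extension. Keep your batch, since demanding equal lanes or partial recovery would reject good protein.

Measure the fraction of primers extended beyond a fixed length, and divide each clamp lane by the no-PCNA lane. Accept it if both ratios are reproducibly below one. Your basal lane already confirms catalytic activity, and wild type confirms loading.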